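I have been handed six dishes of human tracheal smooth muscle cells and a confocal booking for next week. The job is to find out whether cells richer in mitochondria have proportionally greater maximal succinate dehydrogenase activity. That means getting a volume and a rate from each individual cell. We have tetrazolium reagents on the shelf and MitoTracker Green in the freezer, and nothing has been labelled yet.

Since imaging comes first, my label must leave the enzyme working normally. That argues against the MitoTracker: just 200 nM for 15 minutes can lower the rate, even with extensive washing and an artificial electron carrier. Staining separate dishes would lose the pairing I need.

I will order CellLight Mitochondria-GFP, apply the recommended dose for 24 hours at 37 °C, wash, and withdraw serum for 48 hours. From evenly labelled cells I will collect 0.5 µm slices, deconvolve and threshold them, and divide mitochondrial volume by cell volume. I expect higher densities than MitoTracker would give, and which is truer is unsettled, so I will use GFP throughout.

Next I will run the tetrazolium reaction with saturating succinate, reading optical density at 570 nm every 15 seconds. My rate is the linear slope per minute, less the succinate-free slope, divided by (26,478 M⁻¹ cm⁻¹ × path length in cm). I can plot that against density.

GFP's apparent harmlessness rests on little evidence, so I will first compare labelled, imaged cells with unlabelled ones, using 20–30 of each.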